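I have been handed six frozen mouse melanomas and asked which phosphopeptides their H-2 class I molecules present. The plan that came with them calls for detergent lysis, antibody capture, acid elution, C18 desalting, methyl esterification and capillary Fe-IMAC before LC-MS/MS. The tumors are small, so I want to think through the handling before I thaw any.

First, I will replace C18 with a hydrophilic interaction (HILIC) tip, because C18 can lose hydrophilic peptides while carrying along detergents and polymers that suppress ionization. I will load and wash in 90% acetonitrile with 20 mM ammonium formate (pH 3), then elute with 50% acetonitrile/0.2% acetic acid. My lysis buffer needs 100 U/mL Benzonase and 2 mM MgCl₂, or DNA may plug the capillary. I will esterify twice for 15 minutes, since longer reactions add side products. The phosphopeptide gain is unproven, so I will try both cleanups on my largest tumor.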